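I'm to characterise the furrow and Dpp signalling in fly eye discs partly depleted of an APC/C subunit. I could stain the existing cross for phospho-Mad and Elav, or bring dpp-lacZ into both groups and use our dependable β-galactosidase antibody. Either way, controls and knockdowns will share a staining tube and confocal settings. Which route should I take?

Batch variation is the obvious worry, but the shared tube deals with that. What bothers me more is that one probe arrives after fixation, while the other is present throughout development and could alter it. The actin label Lifeact slows actin cables in a fungus whose colonies grow normally, so apparent health proves little.

My normal-looking controls would be those colonies, and I might blame the RNAi for damage it only partly caused. In fact dpp-lacZ, for reasons unresolved, can spare controls yet convert this knockdown's sluggish furrow into one that never starts.

I'll use phospho-Mad in reporter-free discs and classify the defect there, taking posterior medial Elav staining as evidence of initiation. Before trusting any later lacZ data, I'll compare control and knockdown siblings with and without the reporter at one temperature, requiring equal knockdown severity with room to worsen.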